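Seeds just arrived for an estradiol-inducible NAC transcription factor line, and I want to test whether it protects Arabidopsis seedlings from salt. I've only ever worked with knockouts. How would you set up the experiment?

I'd germinate on half-strength MS for five days, then transfer matched seedlings to vertical plates with 10 µM estradiol or matching solvent for 24 hours. Move them to 0, 100 or 150 mM NaCl, continuing the same estradiol or solvent. Treat an empty-vector line, or wild type, identically to catch effects of estradiol itself.

Mark root tips at transfer, then score new growth, fresh weight and bleaching after seven days. Use about twenty seedlings per condition across several plates, in three independent runs. Compare each group with its own salt-free control, since NAC overexpression often stunts growth. If stunting is severe, try 0.1 to 1 µM.

Confirm induction by qPCR first, and get a second independent line if possible. Add estradiol to cooled agar and use the plates fresh.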